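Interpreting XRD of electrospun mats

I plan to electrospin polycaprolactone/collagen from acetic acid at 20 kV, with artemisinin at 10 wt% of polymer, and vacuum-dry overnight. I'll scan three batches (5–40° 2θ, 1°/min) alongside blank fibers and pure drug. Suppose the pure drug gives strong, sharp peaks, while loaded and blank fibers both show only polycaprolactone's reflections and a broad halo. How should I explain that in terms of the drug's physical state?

Let's first ask whether we would see the drug if it were crystalline. It makes up about 9% of the solids, while a slow laboratory scan typically detects roughly a few percent of a well-crystallised organic compound. Artemisinin also has strong low-angle reflections, near 7° and 12° with copper radiation, well clear of polycaprolactone's peaks near 21° and 24°. If those polymer peaks are clear, dilution is unlikely to hide a largely crystalline load, although a small fraction or very tiny crystallites could escape us.

Could the drug simply be gone? We would have to lose most of it. Artemisinin is far less volatile than acetic acid, and ordinary dissolution and room-temperature drying are unlikely to remove or degrade that much. A routine HPLC loading assay would confirm this.

So we can say that artemisinin is predominantly amorphous or molecularly dispersed in the fibers, with no crystalline drug detectable by XRD. The jet dries so quickly that the drug is trapped in the disordered polycaprolactone and collagen regions before it can form a lattice, while polycaprolactone still partly crystallises. The halo itself isn't evidence about the drug, since the blank has it too, and these scans cannot distinguish molecular dispersion from small amorphous domains.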